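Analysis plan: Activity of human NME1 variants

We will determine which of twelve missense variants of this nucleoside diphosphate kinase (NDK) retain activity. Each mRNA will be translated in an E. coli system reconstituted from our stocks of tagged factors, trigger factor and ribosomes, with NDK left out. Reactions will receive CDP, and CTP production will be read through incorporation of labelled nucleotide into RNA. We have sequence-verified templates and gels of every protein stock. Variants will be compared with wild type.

Variants will be scored only after the readout is shown to depend on added mRNA. Leaving out purified NDK does not ensure this, because bacterial enzyme too scarce to see on our gels could make an inactive variant appear functional.

Composition. We will exclude trigger factor, which is unnecessary for translation and can carry substantial NDK activity through rigorous repurification. Any variant requiring it will be tested only with a verified clean batch.

Component screening. Before and after cleanup, each stock will be held at twice its working concentration for two hours at 37°C with 2.5 mM ADP and 1.25 mM CTP. The buffer will be 100 mM HEPES-KOH (pH 7.6), 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate. ATP will be read fluorometrically, with parallel reactions lacking CTP to account for myokinase.

Proteins. Every retained tagged protein will undergo two consecutive affinity purifications. Washes will initially use high salt and nonionic detergent, and screening will guide any changes.

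Ribosomes. The base buffer will contain 20 mM HEPES-KOH (pH 7.6), 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. Each of two washes will comprise twentyfold dilution in base buffer with 0.33 M KCl, 1% Triton X-100 and 1 mM dithiothreitol, pelleting at 150,000 g for two hours at 4°C, and rinsing and dissolving in base buffer with 30 mM KCl. Three cycles of tenfold dilution in that last buffer and concentration on a 30 kDa filter will follow.

Acceptance. The complete mixture will be assayed against a blank and standards of 1.6 and 16 nM NDK. Wild-type mRNA must raise incorporation clearly above the no-mRNA control. Variants will then be reported as background-corrected fractions of wild type.

Limitations. Cleaning may reduce yield, so we will check it and reserve less purified mixture for expression gels. Support for this procedure comes from one laboratory, and the need to remove creatine kinase or myokinase is unsettled. We will measure background CTP formation with and without each enzyme.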